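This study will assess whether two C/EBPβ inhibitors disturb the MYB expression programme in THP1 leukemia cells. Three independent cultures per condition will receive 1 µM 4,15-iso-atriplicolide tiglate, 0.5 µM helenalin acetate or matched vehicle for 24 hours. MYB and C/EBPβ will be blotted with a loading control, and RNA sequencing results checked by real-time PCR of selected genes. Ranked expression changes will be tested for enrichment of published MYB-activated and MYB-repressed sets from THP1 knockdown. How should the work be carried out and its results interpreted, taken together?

Let's start with what sequencing measures, which is each transcript's share of the RNA in the cells we harvest. If the MYB programme were untouched, its activated and repressed genes would show no coordinated, opposing movement in our ranking. If it were disturbed as in the knockdown, activated genes would fall and repressed genes would rise.

Could differentiation produce that pattern by 24 hours? It could contribute substantially, since MYB falls as myeloid cells mature. But MYB maintains the immature state, and the knockdown signature itself includes the differentiation that follows its loss. We are asking whether the programme is disturbed, and a disturbance reached through differentiation still counts. Timing would change our answer only if we claimed a direct effect, for which we would need samples at roughly two to six hours.

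We should also consider toxicity, because both compounds are thiol-reactive sesquiterpene lactones. Stress could lower growth-related MYB targets, but would less readily reproduce both halves of the signature. To dominate, it would probably need to cause substantial cell damage, which we can check through viability at harvest and by seeing whether enrichment survives removal of cell-cycle and stress genes. Shared chemistry also means that agreement between the compounds cannot prove C/EBPβ is the responsible target.

So we run the design as planned, with matched cell density and vehicle, harvesting RNA and protein from the same cultures. We rank all expressed genes by a signed statistic for each compound against vehicle, test the two sets separately, and confirm genes from both by PCR using stable reference genes. Negative enrichment of MYB-activated genes with positive enrichment of MYB-repressed genes, the likeliest outcome, shows that the compound disturbs the programme. Lower MYB protein would suggest that loss of MYB contributes, while unchanged MYB would point towards altered activity or cooperating factors. Unchanged C/EBPβ would not exclude inhibition, since the blot measures abundance.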